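In human tilt aftereffects, adaptation to a line-induced illusory contour transfers more to black bars set among inducer-like lines than to bars on uniform gray of equal mean luminance. Testing only on gray can therefore miss transfer, so a null result there does not establish separate mechanisms.

Background mismatch between adaptor and test itself weakens aftereffects, both between illusory contours and between faint bars. For faint bars, reduced salience is not the cause. When one bar sits on 1/f noise and the other on gray, expect a clear loss near 0.3 Weber contrast and very little near 1.0. A possible explanation for the background effect is that background statistics modulate neural tuning, tying adaptation to its context.

Gray remains right when the adaptor sits on the same plain gray, with no lines or texture, or when you ask only how adaptation shifts a bar on a blank field. The benefit of matching is not established for motion or contrast-modulated stimuli, other bar contrasts or polarities in illusory-to-bar transfer, or the reverse direction. In those cases, include a matched background anyway, since it costs just one more condition and its baseline.

To match an illusory adaptor, copy its inducers' orientation, width, spacing and luminance, but remove the offsets so that no contour remains. Place these continuous lines midway between the adaptor's line positions and draw the bar on top. Expect more transfer than on gray, though still much less than the bar-to-bar aftereffect.

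One way to control for intersections and luminance is to compare short lines parallel and orthogonal to the inducers, with equal total length. Keep them out of a central strip wide enough to clear the bar at every test tilt. Jitter their ends and positions so that they form no contour and give no cue to tilt. Parallel lines give more transfer, but orthogonal lines still give some, so do not treat them as a zero-transfer control.

Measure an unadapted baseline on every background. Take the aftereffect as the adapted minus baseline point of subjective vertical, which cancels additive biases from the lines. Counterbalance the blocks and compare backgrounds directly within observers.

Whenever you measure transfer from a line-induced illusory contour, put the test bar among lines resembling the inducers, without offsets, and report that result alongside the mismatched backgrounds.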